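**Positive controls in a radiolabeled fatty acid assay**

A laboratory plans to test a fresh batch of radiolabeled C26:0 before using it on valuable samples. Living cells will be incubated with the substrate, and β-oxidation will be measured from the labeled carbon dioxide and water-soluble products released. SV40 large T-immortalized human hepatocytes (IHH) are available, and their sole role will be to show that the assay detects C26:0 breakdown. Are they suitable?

A positive control needs to possess the particular activity being assayed. With IHH cells, that becomes a concern when the assay measures phytanic acid α-oxidation, plasmalogens or import through peroxisomal targeting signal 2. All three can be markedly deficient through loss of the receptor PEX7, a fault that may or may not reach beyond the one IHH-A5 stock known to have it.

Here the substrate is C26:0, whose β-oxidation is spared even in affected cells. The stock's PEX7 status therefore has no bearing on its role, and there is no need for extra staining or another line.

Set up replicate IHH cultures and cell-free blanks with the same substrate mixture. Incubate them for a period over which product formation is linear, stop the reactions, and count the products after separating them from unused substrate. Subtract the blank, convert radioactivity to an amount using the substrate's specific activity, and divide by incubation time and cell protein. Use IHH as planned, and accept the batch if the rate is clearly above background and within the laboratory's usual range.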